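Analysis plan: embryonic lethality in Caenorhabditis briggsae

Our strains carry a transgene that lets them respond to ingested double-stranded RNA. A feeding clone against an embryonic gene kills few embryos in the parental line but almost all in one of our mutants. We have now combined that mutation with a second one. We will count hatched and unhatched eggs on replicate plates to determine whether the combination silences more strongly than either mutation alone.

Dose selection will precede any comparison, because lethality is already at its ceiling. We will blend the clone with empty-vector bacteria of equal density, making the clone 100%, 85%, 75%, 67% or 50% of the total volume, and feed these blends to the more sensitive single mutant.

The narrow spacing is deliberate. A clone that hardly affects the parent may only just push the mutant past a lethal threshold, and successive halvings could all fall below it. This expectation rests on slight evidence from C. elegans, so the pilot must establish whether it holds here.

We will adopt the strongest blend giving roughly 5–20% lethality, since detecting an increase does not require a midpoint baseline. If lethality collapses between neighboring blends, we will test between them. We will go below 50% only if lethality stays high there.

The double and both singles will then share one plate batch, each with vector-only controls. Enhancement means lethality above both singles that those controls cannot explain, confirmed with a second, inherently weak clone. Uniformly minimal or maximal lethality will prompt a dose adjustment.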